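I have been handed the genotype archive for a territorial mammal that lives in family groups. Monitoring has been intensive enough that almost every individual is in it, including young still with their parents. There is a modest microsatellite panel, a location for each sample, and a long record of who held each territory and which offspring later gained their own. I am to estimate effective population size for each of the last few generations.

The natural first move is to remove close relatives over a generous distance, since fewer siblings ought to mean a higher sibship estimate of Ne. With coverage this complete, though, reaching well past a territory could instead cost me a third or more of the estimate. Support for that is thin, comes from wolves, and leaves the cause unsettled, so I need my own calibration.

I will split the archive into generations and simulate known kin from our allele frequencies to set a first-degree threshold. Then I will drop one member of each qualifying pair only within about one home range, and run COLONY's full likelihood with the appropriate mating system. I will repeat at shorter and longer distances, noting sample sizes. Equally large random subsamples should help reveal whether simply losing animals explains any fall.

My benchmark will be Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, while k and V are the mean and variance of lifetime offspring gaining territories, from completed lives only. I will favour the distance that follows it across generations.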